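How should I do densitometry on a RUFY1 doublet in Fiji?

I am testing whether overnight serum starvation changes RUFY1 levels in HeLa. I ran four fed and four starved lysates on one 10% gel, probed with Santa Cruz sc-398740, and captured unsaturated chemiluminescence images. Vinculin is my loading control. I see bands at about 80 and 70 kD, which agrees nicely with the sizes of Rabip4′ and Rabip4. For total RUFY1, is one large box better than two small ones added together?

Use one small box, around the 80 kD band. Both of your options include the 70 kD band, and with sc-398740 that band is not reduced when RUFY1 is silenced in HeLa. Rabip4 is a real isoform, but this signal should be treated as non-specific.

Including it can hide your effect. For an unchanging extra band that makes up a fraction f of the summed fed signal:

Apparent fold change = (1 − f) × actual fold change + f

If f were 0.4, for instance, a fall to half would come out as 0.7.

I would do the analysis as follows.

1. Confirm the bands with your lot by blotting control HeLa alongside a RUFY1 knockout or an siRNA sample targeting every isoform. This is worth doing because the evidence is sparse and the cross-reacting protein is unidentified.
2. Draw a rectangle around the upper band and another over nearby empty membrane. Neither should touch the lower band. If there is no gap between the bands, repeat with a longer run.
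3. Record Area and Mean on an image where bands have higher pixel values than background. Calculate signal = area × (band mean − background mean), and repeat for vinculin.
4. Divide the 80 kD signal by vinculin in each lane. Divide these ratios by the average of the four fed ratios to get fold changes.
5. Measure the depleted sample using the same rectangles. Expect a steep drop. A high reading points to weak silencing or unwanted signal within the selection.

Describe your result as long-isoform RUFY1 (Rabip4′). It is the main form in HeLa, though some Rabip4 might sit beneath the lower band. For a true total, you would need a different antibody shown to detect both isoforms. If both of its bands vanish on knockdown, adding them is fine.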